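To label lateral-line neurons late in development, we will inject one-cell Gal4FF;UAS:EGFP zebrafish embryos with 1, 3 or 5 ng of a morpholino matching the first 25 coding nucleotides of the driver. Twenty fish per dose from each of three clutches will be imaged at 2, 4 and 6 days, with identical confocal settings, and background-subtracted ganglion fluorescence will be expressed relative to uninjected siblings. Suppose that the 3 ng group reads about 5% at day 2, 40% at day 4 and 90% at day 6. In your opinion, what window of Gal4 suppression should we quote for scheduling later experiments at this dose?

My first thought is that EGFP records Gal4 activity with a delay. As the morpholino is diluted, Gal4FF has to be translated and drive transcription, and EGFP then has to mature and accumulate. Because EGFP is stable, the uninjected siblings also carry several days of stored signal. So 40% at day 4 doesn't mean that Gal4 is still 60% blocked at that moment, and its activity could already be much closer to normal. I'd put the synthesis and maturation lag at roughly several hours, with accumulation adding more. That matters for timing the end of the block, but it can't explain away 5% at day 2, which requires strong suppression over most of the preceding expression period.

Could the ganglia instead be dim because the morpholino delays development or kills neurons? That would take an almost complete loss or delay of the labelled population, followed by near-complete recovery. At 3 ng, in normal-looking larvae, I find that much less likely than the usual waning of a translation block.

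I would therefore quote strong suppression through about 2 days post-fertilisation, with release between days 2 and 4 and labelling nearly back to normal by day 6. I'd schedule anything needing Gal4 largely off by day 2, treat days 3 to 5 as a period of partial, rising expression, and use day 6 for bright labelling. I wouldn't quote four days of suppression, since substantial expression has resumed by then. If an experiment depends on day 3, I'd add that imaging point.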